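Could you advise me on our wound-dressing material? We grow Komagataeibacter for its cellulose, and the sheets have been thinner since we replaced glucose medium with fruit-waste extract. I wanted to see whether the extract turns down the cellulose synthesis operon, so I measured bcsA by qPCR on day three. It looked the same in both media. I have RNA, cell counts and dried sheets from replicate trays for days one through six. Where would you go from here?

I would stay with the operon, because your result describes only bcsA on day three. Genes on a shared transcript can respond differently, so those needed for export or assembly may have dropped or risen while bcsA stayed put. Design primers inside each gene of your strain's operon and run all six days in both media. Normalize to stable references, then chart each gene's fold change and confidence interval next to cellulose per cell. Note which genes shift before the cellulose does. Set expression of the operon aside as an explanation only when every gene's interval excludes a meaningful difference.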